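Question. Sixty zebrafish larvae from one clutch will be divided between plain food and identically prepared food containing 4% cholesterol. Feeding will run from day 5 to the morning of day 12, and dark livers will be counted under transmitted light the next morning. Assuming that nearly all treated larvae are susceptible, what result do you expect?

Model answer. Differences in food preparation are no concern, since both diets are made identically. However, the readout comes after only a slight challenge, and a capacity that needs provoking is underestimated when the provocation is weak. Dormant darkling beetles can seem flightless when tossed, yet fly to escape a wet tile, probably because wetness motivates them.

Here the provocation is hunger, which may send fat to the liver. After one day of it, expect clear controls, but also clear livers in roughly a quarter of treated larvae, which would be wrongly counted as unaffected.

Although the evidence comes from small groups, one foodless day improves little on none, and two make almost all responders visible. Put both groups in clean water without food on day 12, and count 48 hours later, on day 14. Verify that controls are still clear, since prolonged starvation can itself cause fatty liver.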